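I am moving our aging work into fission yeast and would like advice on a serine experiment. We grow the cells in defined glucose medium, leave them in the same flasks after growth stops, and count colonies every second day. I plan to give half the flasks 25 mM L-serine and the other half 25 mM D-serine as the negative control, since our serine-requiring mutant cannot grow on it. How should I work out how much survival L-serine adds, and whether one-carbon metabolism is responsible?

First add flasks with no supplement, because your negative control may itself prolong survival. In budding yeast in synthetic complete medium, D-serine does nothing detectable at 5 mM but extends lifespan at 10–30 mM, though less than L-serine. Yet it cannot replace the nutrient, and at 10 mM it leaves pH unchanged. Your mutant's failure to grow therefore cannot establish inactivity.

That pattern rests on one strain and medium, so find your own threshold:

1. Age untreated cultures beside both isomers at 5, 10, 20 and 30 mM, in at least triplicate. Include osmolarity-matched controls.
2. At each dose, calculate three differences in mean lifespan, with confidence intervals. L minus untreated is the total benefit you want. D minus untreated tests your control. L minus D is the stereospecific advantage, which understates the total whenever D helps.
3. Test one-carbon mutants at a dose where only L works, if you find one, and then at higher doses, where other effects could conceal the dependence. Compare each mutant with its own untreated cultures, and confirm that glucose restriction still extends its lifespan.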